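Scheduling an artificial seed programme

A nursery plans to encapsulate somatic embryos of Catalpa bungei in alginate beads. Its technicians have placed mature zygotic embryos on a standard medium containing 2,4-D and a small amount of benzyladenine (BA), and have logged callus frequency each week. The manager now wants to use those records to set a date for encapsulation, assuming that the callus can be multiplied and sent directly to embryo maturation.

A schedule is useful only if the starting tissue can produce embryos. With this material, 2,4-D and scant cytokinin tend to yield brown callus that becomes necrotic, so total callus frequency cannot support a delivery date. The nursery should restart and plan for three stages.

Induction takes about three weeks in darkness on MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA). Rather more than half the explants can be expected to form green callus. Workers accustomed to selecting friable yellow tissue must be told to retain this compact green growth, because it is the source of later embryogenic cultures.

The callus then goes into the light on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Finally, pieces that turn yellow-green spend about 20 days on MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA.

Allow at least two months before multiplication and maturation, and expect only a few embryogenic calli per hundred explants. Evidence across genotypes is lacking, so book encapsulation only after the nursery's own stock has produced embryos.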